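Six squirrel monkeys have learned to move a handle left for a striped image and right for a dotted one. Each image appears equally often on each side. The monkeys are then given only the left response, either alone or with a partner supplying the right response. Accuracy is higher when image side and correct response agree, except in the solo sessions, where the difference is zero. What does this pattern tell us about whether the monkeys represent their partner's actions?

Let H be the probability of responding to stripes and F the probability of responding to dots. A lone monkey is correct when it responds to stripes or withholds for dots, so its accuracy is

A = (H + 1 − F)/2.

Writing c for compatible and i for incompatible trials, the effect is

Ac − Ai = [(Hc − Hi) − (Fc − Fi)]/2.

Two-choice training never rewarded doing nothing. If the monkey therefore always responds, all four rates equal one, both accuracies equal 0.5, and the effect must be zero. Subtraction cannot distinguish this monkey from a skilled one that ignores position.

It follows that you must inspect H and F for each monkey and condition first. If both approach one, train go/no-go with central images, rewarding correct responses and correct withholding while extending the wait to the full window. Retest every condition, verifying that H clearly exceeds F.

The solo effect is now free to differ from zero, and if it does, a partner is unnecessary. The algebra cannot promise that outcome, and experimental findings are few and conflicting, so measure it in your own animals.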